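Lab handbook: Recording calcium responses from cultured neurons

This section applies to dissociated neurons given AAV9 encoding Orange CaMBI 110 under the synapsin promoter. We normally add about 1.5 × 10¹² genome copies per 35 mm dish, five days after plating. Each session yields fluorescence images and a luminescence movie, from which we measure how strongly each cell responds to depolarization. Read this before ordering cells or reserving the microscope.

1. **Reserve day 4 after transduction.** This choice matters most. Longer expression seems a natural remedy for a dim signal, but excess sensor gathers into puncta, which can be widespread by day 5. Affected cells fluoresce, yet give little bioluminescence and no response.
2. **Stagger your transductions.** A backup session needs its own day 4 culture, because leftover dishes may already have deteriorated.
3. **Count punctate cells daily from day 3 at high magnification.** Evidence for the exact day is thin, and lower doses may move it later. Do not carry this schedule over to animals or other sensors.
4. **Test a sister dish.** Diffuse fluorescence and measurable luminescence that rises with potassium show that the batch is ready, so record promptly.
5. **Look at dim cultures before postponing.** Faint, diffuse cells may benefit from another day. Punctate cultures should be replaced, using earlier imaging or less virus.
6. **Exclude punctate cells before opening the traces.** They pull the mean response down even on day 4, and judging by appearance avoids selecting on the outcome. Report the excluded fraction.
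7. **Collect light efficiently.** Use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. These provide signal without extra expression. After a baseline, depolarize with about 30 mM final potassium.
8. **Correct for substrate consumption.** The falling baseline otherwise hides part of the response. For short movies, fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with initial level B₀, plateau P and rate k. Calculate L(t)/B(t) − 1, where L is the cell's background-subtracted luminescence.
9. **Run a calcium-insensitive luciferase control.** It should stay nearly flat after correction while diffuse sensor cells brighten. Expect modest changes, since the sensor's entire range is only around threefold.
10. **Consider BRIC when dates are inflexible.** This indicator uses diphenylterazine and appears to remain diffuse, although you should confirm that in your cultures.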